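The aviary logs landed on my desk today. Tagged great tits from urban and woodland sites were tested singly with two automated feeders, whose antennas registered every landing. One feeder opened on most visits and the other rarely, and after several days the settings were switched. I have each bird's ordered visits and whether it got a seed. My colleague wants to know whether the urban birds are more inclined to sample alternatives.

Most people would first fit feeder values and count landings at the lower-valued one, perhaps dropping visits until the values had crossed. I nearly did. But after the switch, that feeder is usually where the bird has been flying for days. If urban birds simply form stronger routines, they will score as better samplers. Trimming cannot rescue me, since a routine can continue for dozens of visits after the values have updated.

So I will first mark each bird's pre-switch favourite as old and extract the values, Q, going into each landing. After the switch I need two proportions: old landings out of occasions when Q(old) < Q(new), and new landings out of occasions when Q(new) < Q(old). Only the second runs against habit, though it will be thin and could just mean rapid relearning. Both denominators go in the table.

My cleanest simple comparison is the lower-value rate before the switch, once learning has flattened, because routine and reward then favour the same feeder. Birds that are more random overall should stand out both then and later. If they stand out only by revisiting the old feeder afterwards, repeatedly finding it shut, I will suspect habit or slow relearning.

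Next I will model the full record. Each feeder gets a trace starting from zero, H ← H + η(c − H), where c is 1 if visited and 0 if not. Choices follow P(old) = logistic(βΔQ + κΔH), with both differences old minus new. I must estimate η, as a last-visit term would miss a slowly built routine. Falling β means more randomness, and rising κ means more habit. I will cross-validate hierarchical versions where origin changes β, κ or learning rates.

None of this is a proven fix. I will simulate populations differing only in habit, then only in randomness, under our feeder schedule and put both through every step. If they come out alike, my colleague gets a "lower-value choice rate" and both explanations. Either way, I mean only a reversible bias by habit. Claiming that the birds are insensitive to the outcome would take a devaluation test.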